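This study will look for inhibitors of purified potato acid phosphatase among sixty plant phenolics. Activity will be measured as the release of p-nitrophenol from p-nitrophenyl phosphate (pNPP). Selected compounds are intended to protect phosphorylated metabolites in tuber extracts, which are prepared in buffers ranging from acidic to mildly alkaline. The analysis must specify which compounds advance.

**Design.** No phenolic will be rejected until tested at both pH 5.6, in acetate, and pH 8, initially in Tris. Cyclic AMP stimulates the bacterial acid phosphatase Hel at the first pH and inhibits it at the second, so an acidic screen alone can lose an inhibitor. Whether the potato enzyme behaves similarly is an open question.

**Measurement.** Reactions will start with 15 nM enzyme, 1 mM pNPP and 100 µM compound. Timed 60 µL samples will be stopped in 100 µL of 3 M NaOH and read at 405 nm.

**Outcome.** After subtraction of enzyme-free blanks, each linear rate will be divided by the compound-free rate in the same buffer. The two ratios will be reported separately, because averaging could cancel opposite effects.

**Low activity.** Controls must clearly exceed blanks. If pH 8 controls do not, we will increase time or enzyme, and rely on acid alone if activity remains undetectable.

**Decision.** Reproducible inhibition in either condition will advance a compound to confirmation in the intended extraction buffer at its working pH.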